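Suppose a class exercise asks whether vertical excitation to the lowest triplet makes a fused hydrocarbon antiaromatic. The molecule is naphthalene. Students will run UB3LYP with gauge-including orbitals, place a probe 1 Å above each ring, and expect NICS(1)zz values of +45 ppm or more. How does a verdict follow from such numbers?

A perpendicular magnetic field induces ring currents, which alter the shielding σzz at the probe. Since NICS(1)zz = −σzz, the deshielding current of an antiaromatic ring gives a positive value.

That current depends on the approximate wavefunction. In triplet naphthalene and anthracene, full π-space CASSCF lies about 10–30 ppm below UB3LYP. A label therefore becomes vulnerable when the value is small, as for anthracene's outer rings.

Naphthalene's value is far larger than that gap, and both CASSCF and UHF also find it antiaromatic. Whichever is most accurate, the verdict holds. Use UB3LYP alone and label both rings antiaromatic.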